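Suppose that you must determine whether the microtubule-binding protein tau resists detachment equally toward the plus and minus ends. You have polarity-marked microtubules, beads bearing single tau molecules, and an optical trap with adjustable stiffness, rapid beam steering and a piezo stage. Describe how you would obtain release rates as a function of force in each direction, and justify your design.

Model answer. The design must specify how the force is reached. Stepping straight to a set value is convenient, but presumes that a bond has no memory of the step. If rapid loading disturbs the bond, the measured rate depends on that history as well as on the force.

Here, rapid beam steering could load tau thousands of times faster than a slow stage sweep. Such jumps give a dynein stalk fragment an asymmetry that slow loading does not, possibly by changing how its bond breaks. That is grounds only for suspicion with tau, but jumps alone could not separate a general directional grip from one induced by the method.

I would therefore use slow ramps, sweeping the stage beneath a stationary trap at about 5–6 pN/s, for instance 225 nm/s at 0.025 pN/nm. I would retain attachments starting at zero force and fit the final 200 ms before rupture for the actual loading rate r(F). For each direction, the release rate is r(F)p(F)/S(F), with p the rupture-force density and S the fraction surviving. I would bootstrap confidence intervals, compare the rupture distributions by a Kolmogorov–Smirnov test, and confirm sensitivity with a known asymmetric binder, such as the nucleotide-free dynein motor domain.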